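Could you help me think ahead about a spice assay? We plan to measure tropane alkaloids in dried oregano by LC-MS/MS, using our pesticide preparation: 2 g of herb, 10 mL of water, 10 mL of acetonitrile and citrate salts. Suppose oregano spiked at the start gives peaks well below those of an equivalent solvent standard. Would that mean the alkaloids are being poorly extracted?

The usual approach is to call that shortfall poor recovery, but a solvent standard cannot separate missing alkaloid from suppressed ionization. It also leaves your water step unexamined. In dried herbal tea, citrate extraction with equal parts water and acetonitrile gives smaller peaks from tropane spikes than acetonitrile alone. For oregano, treat that as a risk to check.

Prepare blank oregano with and without water, holding acetonitrile volume, salts and shaking constant. Within each version, spike one set before extraction and another in the finished extract, at equivalent levels. Divide the first raw peak area by the second.

If that ratio falls with water, wetting causes extra loss during preparation. If the finished-extract spikes are smaller with water, it causes extra suppression. You may see both. If you see neither, water is not behind your weak spike peaks.

Put naturally contaminated oregano through both versions too, since spikes say nothing about release from tissue. Then adopt the preparation that measures that material better while meeting your reporting limit.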